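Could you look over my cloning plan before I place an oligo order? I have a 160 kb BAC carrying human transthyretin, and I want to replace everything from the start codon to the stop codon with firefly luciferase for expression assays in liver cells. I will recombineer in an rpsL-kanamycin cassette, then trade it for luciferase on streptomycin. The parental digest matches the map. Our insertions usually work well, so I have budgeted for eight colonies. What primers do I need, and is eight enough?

Design the primers so that the cassette points against transthyretin. Matching the gene seems harmless, since the cassette brings its own promoter and is later removed. However, the intermediate has to survive in E. coli, and at this locus it is recoverable with the cassette reversed. With the cassette forward, you may get no stable clone, whatever your usual efficiency.

Take the 50 sense-strand bases before the start codon as U and the 50 after the stop codon as D. Reading the cassette from promoter to kanamycin end, order these, written 5′ to 3′:

- The forward primer is U plus the reverse complement of the cassette's last 24 bases.
- The reverse primer is the reverse complement of D plus the cassette's first 24 bases.

Screen a 96-well plate across both junctions, since eight colonies may be too few. Digest the positives, retransform into a fresh streptomycin-resistant host, and confirm the digest and streptomycin sensitivity after regrowth. Luciferase itself must follow the gene's direction.

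The evidence covers only this locus, so build both orientations for untested genes.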